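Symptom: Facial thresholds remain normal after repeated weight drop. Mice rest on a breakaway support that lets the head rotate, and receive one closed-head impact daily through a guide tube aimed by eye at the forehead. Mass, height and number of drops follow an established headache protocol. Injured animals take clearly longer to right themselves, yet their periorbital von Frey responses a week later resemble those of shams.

Remedy: Ink the striking face and see where it lands before adding height or replacing filaments. A blow a few millimeters forward of bregma can knock a mouse out just as long while leaving facial sensitivity near normal, so slow righting does not validate your aim. Center the tube over bregma, fix head position by external landmarks, and recheck the mark. Support for this site effect is limited and comes from piston impacts, so test it on your device by running sham, the old aim and bregma, with equal drop energy at both sites.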